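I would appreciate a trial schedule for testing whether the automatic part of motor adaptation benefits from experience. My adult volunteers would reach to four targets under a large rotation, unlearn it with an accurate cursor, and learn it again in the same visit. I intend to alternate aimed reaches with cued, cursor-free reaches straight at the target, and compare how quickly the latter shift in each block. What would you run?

I would drop the alternation. Those probes can climb faster during relearning even when the aftereffect gets smaller. Support for that early gain is marginal and retrospective, but you should not base a claim of implicit savings on it.

Use this schedule, with one reach per target in each cycle. Give 10 baseline cycles without feedback and 10 with accurate feedback. For 100 cycles, clamp the cursor 15° off target, telling people to ignore it and reach straight. Add 10 no-feedback aftereffect cycles. Wash out for 60 cycles, reversing the clamp until median hand direction stays within 5° of the target for six cycles, then giving at least 30 accurate cycles. Repeat the clamp and aftereffect blocks with matching pauses.

Compare clamp cycles 3–7, the last ten and the first aftereffect cycle. Expect the second aftereffect to be about 3–5° smaller. Accurate feedback itself weakens later adaptation, so recruit a second group whose first clamp follows matched accurate practice, and attribute to prior exposure only the difference from that group.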